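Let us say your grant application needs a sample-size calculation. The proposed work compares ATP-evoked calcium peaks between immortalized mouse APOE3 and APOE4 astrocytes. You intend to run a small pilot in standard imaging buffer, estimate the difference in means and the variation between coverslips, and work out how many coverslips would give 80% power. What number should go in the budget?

You need roughly 16 times the variance divided by the squared difference, per group, at the 5% significance level. Your buffer will drive that difference toward zero and the budget sky-high. Deprived of serum lipoproteins for only 2-5 minutes, APOE3 cells produce peaks as tall as those of APOE4 cells, which are otherwise about 2.5 times as tall. Extra coverslips cannot recover the gap. Keep 10% fetal bovine serum in every wash, bath and ATP solution, for both the pilot and the main work. Budget serum withdrawal separately, and calculate your number from the pilot in serum.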